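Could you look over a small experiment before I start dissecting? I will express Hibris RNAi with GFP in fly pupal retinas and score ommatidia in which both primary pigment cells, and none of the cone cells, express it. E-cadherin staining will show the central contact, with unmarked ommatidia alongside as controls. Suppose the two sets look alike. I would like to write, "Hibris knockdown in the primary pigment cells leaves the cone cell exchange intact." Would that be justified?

Yes, your design supports that sentence.

A normal result becomes misleading when someone depletes an entire group and concludes that the protein has no role. Hibris RNAi in all four cone cells, for instance, barely affects the exchange, whereas confining it to those that lose contact stalls a sizeable minority of clusters. Your marker, however, tells you exactly which cells express the RNAi, and your claim concerns only those cells. You are already scoring by position.

A normal exchange is also the expected outcome. Removing Roughest from both primary pigment cells disrupts most clusters, but knocking down Hibris there does not disrupt the process.

Dissect at an age when the unmarked ommatidia have finished rearranging. For each marked one, confirm that GFP is in both pigment cells and absent from the quartet, then note whether the polar and equatorial cone cells touch. Compare the fraction that failed with the fraction among controls in the same retinas. If they match, report the sentence as you have written it.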